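Nanodisks of lipid and protein are meant to carry a signalling molecule to cultured mouse blood progenitors. For unknown reasons, empty disks can increase cell numbers too. Comparing loaded disks with buffer therefore awards the cargo growth that its vehicle produced.

Antibodies are meant to identify cell types. Mast cells in marrow cultures, however, take up even irrelevant antibodies, probably on their granules. A control with the antibodies left out makes this staining look like recognition. Each comparison removes an entire material to test one of its properties.

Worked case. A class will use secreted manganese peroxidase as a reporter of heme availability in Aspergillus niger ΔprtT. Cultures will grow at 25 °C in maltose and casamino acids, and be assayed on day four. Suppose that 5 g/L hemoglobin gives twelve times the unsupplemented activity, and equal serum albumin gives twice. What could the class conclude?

The property of interest again comes with much else, whose effects will be counted as its own. Heme is the cargo and globin the vehicle. Attributing the sixfold gap to heme could invent a shortage, because albumin, unlike an empty disk, is not the same vehicle unloaded.

The class could conclude only that hemoglobin is the better supplement. In this host, heme-free soy protein or skim milk can give the full boost that albumin fails to give, and hemin may have no effect. Since other laboratories' results conflict, the class should test 5 g/L soy, 7.5 g/L milk and fresh hemin. At matched times and protein doses, calculate (supplemented − unsupplemented)/(hemoglobin − unsupplemented). A value near or above one for soy or milk means that the fungus's own heme suffices for that titre.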